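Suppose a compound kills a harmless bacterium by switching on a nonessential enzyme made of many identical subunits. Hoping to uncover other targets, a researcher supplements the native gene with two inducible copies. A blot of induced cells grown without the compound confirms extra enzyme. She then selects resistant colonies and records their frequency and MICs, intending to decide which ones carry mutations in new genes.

Question 1. Must resistance through the known gene now be rarer?

No. Multiplying the three mutation frequencies assumes that intact copies keep working. Yet routine missense defects in assembly can let mutant subunits hold normal ones in dead complexes. Until a comparison with the parent shows otherwise, predict colonies as cells plated times the single-copy frequency.

Question 2. What is missing from her blot?

It omits the condition in which selection happens. She needs both strains, with and without inducer, each with and without compound. A native promoter stimulated by the compound may supply most of the enzyme. Mutating that copy would give strong resistance, whereas mutating a minor copy could give intermediate resistance without any new target.

Question 3. How can she test this explanation, given that it has little direct evidence behind it?

She should sequence every copy and promoter individually in each MIC class, saving genome sequencing for isolates with no changes there. To test dominance, she can assay a fixed amount of purified wild-type enzyme with a one- to fourfold amount of mutant protein, using an unrelated protein as a control. Different tags and native-gel immunoblots can confirm mixed complexes.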